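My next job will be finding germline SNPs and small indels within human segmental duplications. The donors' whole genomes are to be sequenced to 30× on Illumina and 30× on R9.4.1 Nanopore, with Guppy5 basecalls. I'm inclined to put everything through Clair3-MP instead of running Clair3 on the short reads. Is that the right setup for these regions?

I would hesitate if I had only about 10× Nanopore beside this much Illumina, since that is when joint calling does worse overall. But I'll have 30× of each, where it improves both SNPs and indels in duplicated regions. Its remaining weakness in genome-wide indels doesn't affect my question. Experience varies between labs, so my usual held-out truth run will include a comparison with single-platform calls inside the duplications, with each variant type scored separately. I'll use Clair3-MP on both read sets as planned.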